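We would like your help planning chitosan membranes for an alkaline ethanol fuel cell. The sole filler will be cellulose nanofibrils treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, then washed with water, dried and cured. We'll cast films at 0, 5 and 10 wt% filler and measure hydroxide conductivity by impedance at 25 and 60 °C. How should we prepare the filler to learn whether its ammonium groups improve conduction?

Above all, react at pH 8. With washing before curing, the familiar pH 4 route leaves at least one nanofibril material essentially free of silane, so you could have no ammonium groups to study. The pH 8 route makes it positive, and the silane stays put.

Per gram of dry cellulose, dilute 83 mL of 42 wt% silane with 333 mL water, adjust to pH 8, and stir for 2 h at room temperature. Add 33 g of 3 wt% fibrils in 133 mL methanol and continue for 24 h. Spin down, wash thoroughly with water, freeze-dry, and heat at 110–150 °C for 1–3 h. Verify that a sample washed with water and ethanol has a positive zeta potential and alkyl bands near 2850 and 1467 cm⁻¹ that stand out against the starting fibrils' infrared spectrum.

Keep your expectations modest. The product contains particles of roughly 10 µm, and as the only filler in chitosan it clumps strongly, giving about the same conductivity as unfilled membrane and less power.

Make one small batch at pH 8, inspect the films for clumps, and measure power output alongside conductivity before ordering more reagent.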